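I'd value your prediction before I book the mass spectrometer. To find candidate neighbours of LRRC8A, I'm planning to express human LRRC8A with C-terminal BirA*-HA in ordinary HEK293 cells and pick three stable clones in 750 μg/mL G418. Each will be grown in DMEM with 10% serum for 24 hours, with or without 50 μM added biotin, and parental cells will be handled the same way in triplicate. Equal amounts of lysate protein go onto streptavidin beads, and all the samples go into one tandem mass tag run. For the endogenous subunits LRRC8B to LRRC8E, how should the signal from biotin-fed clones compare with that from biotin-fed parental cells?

I'd start with where the ligase sits. LRRC8A forms hexamers with LRRC8B to LRRC8E, which HEK293 cells express, and their C-terminal leucine-rich repeat domains cluster in the cytosol. BirA* labels lysines within roughly 10 nm, so subunits in the same channel are about as well placed as any target could be, and 24 hours in 50 μM biotin is ample. Parental cells have no promiscuous ligase. Their biotinylated carboxylases will bind the beads, but LRRC8 proteins should appear only as background.

Could a tag of about 35 kDa hold LRRC8A back from the surface, or disturb the channel? To change this comparison, it would have to stop the subunits assembling. They come together in the endoplasmic reticulum, largely through their pore regions, so even a complex that was retained there or gated abnormally would still have its partners labelled. LRRC8A also tolerates C-terminal fluorescent proteins of broadly similar size. Retention could affect which other neighbours you find, but it wouldn't remove these ones.

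The size of the enrichment will vary with each clone's expression, and co-isolation in the tandem mass tag run will compress the ratios without reversing them. A scarce subunit, perhaps LRRC8B or LRRC8E, may give few peptides to quantify. Clones without added biotin should fall between the parental cells and the fed clones, probably nearer the parental level, since serum supplies only a little biotin.

So I'd book the instrument. Each of LRRC8B to LRRC8E that you quantify should be clearly higher in all three biotin-fed clones than in biotin-fed parental cells, at a rough guess by severalfold or more, and they should rank among your most convincing hits.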